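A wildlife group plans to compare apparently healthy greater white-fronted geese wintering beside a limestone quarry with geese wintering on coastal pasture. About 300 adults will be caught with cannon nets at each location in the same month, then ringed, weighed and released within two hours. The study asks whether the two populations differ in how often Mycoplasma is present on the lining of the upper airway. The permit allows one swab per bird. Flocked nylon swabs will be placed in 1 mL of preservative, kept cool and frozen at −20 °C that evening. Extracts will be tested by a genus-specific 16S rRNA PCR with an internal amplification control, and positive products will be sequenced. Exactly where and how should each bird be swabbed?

We would normally reach for the choanal cleft, the slit in the roof of the mouth that opens into the nasal passages. That habit comes largely from poultry, often sick ones, so we should check that it suits healthy wild grazers.

Would the trachea be better? It is useful in respiratory disease, but we are asking about upper airway carriage, and the cleft gives us that lining without passing a swab through the glottis of 600 struggling birds. Goose mycoplasmas also inhabit the cloaca and genital tract, but sampling there would answer a different question.

Could the quarry distort the comparison? Limestone dust might lodge in the cleft, and calcium can inhibit PCR, making one flock look less colonized. However, extraction should remove most of it, and the internal control would reveal substantial inhibition, so we have no reason to move the swab.

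Geese also carry grass and soil in their mouths, which might dilute the sample or contribute unrelated DNA. Sequencing will expose cross-reactions, and entering the cleft itself keeps us on the airway lining. Healthy carriers may have few organisms, which favours good mucosal contact with the flocked tip. Freezing might reduce viability, but we only need DNA.

So we should take the usual choanal swab. One person holds the goose with wings folded and neck supported, while another opens the bill. We pass a dry, fine-tipped flocked swab clear of the tongue and any food, insert the tip a few millimetres into the cleft, and rotate it gently against both walls along its length for about five seconds. We then withdraw it cleanly and snap it straight into the preservative, using the same technique at both locations.

We can be quite confident that this gives a fair comparison of detectable carriage, although a single swab will probably miss some lightly colonized birds in both flocks.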